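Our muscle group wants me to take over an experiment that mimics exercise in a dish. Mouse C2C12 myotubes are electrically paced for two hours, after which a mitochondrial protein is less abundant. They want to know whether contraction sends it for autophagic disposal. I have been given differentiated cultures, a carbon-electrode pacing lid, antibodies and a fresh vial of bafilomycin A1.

The natural first move is to dose resting myotubes, see LC3-II rise, and trust that dose during pacing. However, electrical stimulation can take away most of that rise despite the drug. The evidence is slim and comes from neural cells, so I must find out whether muscle behaves similarly.

My pilot will include paced and sham wells, each with bafilomycin or solvent. Pacing will occupy the closing two hours of a six-hour treatment, with no washout. I will scrape the wells as soon as the lid is switched off, because resting could refill the LC3-II pool.

After correcting for loading and confirming a sham response, I will calculate (paced drug − paced solvent) / (sham drug − sham solvent). If replicates put this well under one, continued loss of the mitochondrial protein cannot exclude autophagy. I would then examine cell survival and lysosomal pH, and test whether drug medium paced without cells still works on fresh myotubes. If the accumulation holds up, I can use the ordinary inhibitor comparison.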